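A test just strong enough for one subject can make a less responsive subject seem incapable. On stripes of a guidance protein, some embryonic neurons are repelled while others lie evenly scattered, as though blind to it. With about fivefold more protein, the scattered population accumulates on the stripes.

Force can deceive as dose does. Moderate centrifugation collects clusters of the enzyme CaMKII alpha, but few of its beta relative, whose clusters are probably smaller or less dense. Ultracentrifugation shows that beta clusters too.

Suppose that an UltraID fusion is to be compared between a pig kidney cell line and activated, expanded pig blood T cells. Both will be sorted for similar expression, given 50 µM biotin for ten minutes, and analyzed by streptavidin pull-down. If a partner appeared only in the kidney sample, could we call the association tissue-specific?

Identical treatment need not carry both samples over their detection thresholds. The pulse resembles the dilute stripes or the moderate spin, and poor overall labeling in T cells would masquerade as a missing partner.

The claim would therefore be premature. Expanded primary human T cells can need 500 µM biotin and hours of incubation, although for pig cells this remains a suspicion. Keep them in normal biotin-containing medium and test 500 µM for 2 and 16 hours, with no-added-biotin and GFP-UltraID controls. Interpret the partner's absence only once the T cells show clear labeling and enrichment of other known neighbors.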